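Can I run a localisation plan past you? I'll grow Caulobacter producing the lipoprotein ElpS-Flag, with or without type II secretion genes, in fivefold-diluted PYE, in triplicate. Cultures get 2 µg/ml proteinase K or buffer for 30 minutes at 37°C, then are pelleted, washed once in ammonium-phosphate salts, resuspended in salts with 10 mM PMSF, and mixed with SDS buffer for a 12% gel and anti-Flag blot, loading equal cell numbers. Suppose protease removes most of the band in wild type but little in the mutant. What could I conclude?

Your blot responds to Flag epitope still attached to ElpS in the cell pellet. The band falls if the protein is digested, loses its tag or leaves the cells. Each strain's buffer control accounts for ordinary shedding and differences in expression, so the extra loss tells you that protease reached the protein at some point.

Could that have happened after lysis? Proteinase K remains active in SDS, and one wash may leave a trace. However, you start with only 2 µg/ml, dilute it by roughly a hundredfold or more through pelleting and washing, and then add ample PMSF. More tellingly, if ElpS were internal in both strains and surviving enzyme digested it in the lysate, both bands should disappear. The surviving mutant band argues strongly against this, provided the starting signals are comparable. Heating promptly in SDS buffer is sufficient extra care.

Could protease instead be entering cells during the incubation? Without any surface ElpS, your result would require most wild-type cells to become permeable while the mutant cells stayed sealed. That is unlikely under this mild treatment, with no detergent or EDTA, and I would sooner expect an envelope defect in the mutant. Reprobing for a protease-sensitive periplasmic protein would confirm it cheaply, and would test the outer membrane better than a cytoplasmic marker alone.

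You could reasonably conclude that most cell-associated ElpS-Flag is exposed at the surface in wild type, and that this exposure depends on type II secretion. In the mutant it is made but remains protected, probably facing the periplasm. Strictly, the exposure applies to the tagged region or a cleavage site that removes it, so the experiment doesn't establish that the whole protein is outside or how it is anchored. Restoring protease sensitivity by complementation would secure the link to the deleted genes.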